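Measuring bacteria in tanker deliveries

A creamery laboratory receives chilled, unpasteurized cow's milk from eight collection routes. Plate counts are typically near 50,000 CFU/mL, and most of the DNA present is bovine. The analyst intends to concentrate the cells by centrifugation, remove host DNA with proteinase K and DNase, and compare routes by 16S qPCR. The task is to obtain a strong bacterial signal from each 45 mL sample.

This milk's casein will sediment with the bacteria as a clot. Prevent this before centrifuging by adding 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE to each sample. A brief EDTA treatment of the finished pellet may look chemically sufficient, but expect it to leave Ct values nearly two cycles higher, meaning three- to fourfold less signal. Leftover casein probably impedes proteinase K. Because support for this advantage is limited, confirm it on split samples, and process every route in the same order.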